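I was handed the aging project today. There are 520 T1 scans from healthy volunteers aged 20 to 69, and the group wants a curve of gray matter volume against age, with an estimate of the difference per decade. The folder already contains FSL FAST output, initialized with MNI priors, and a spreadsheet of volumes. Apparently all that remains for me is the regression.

A curve fitted straight to that spreadsheet could understate gray matter, and I cannot assume the error is constant across ages. MNI priors can bias FAST through initialization alone. Averaging these outputs into cohort priors would hand some of that bias on, and I have no correction factor, so I need to resegment.

I'll begin with prior-free FAST on the bias-corrected, extracted brains in native space, checking for lesions labeled gray. For each decade, I'll match gray matter intensities, align rigidly to MNI and average, then iterate increasingly fine nonlinear registration and averaging until the root mean square difference between templates settles. Warping the prior-free partial volume maps with the final transforms and averaging by tissue gives me my priors.

Next I'll register each decade's priors to its members and rerun with `-A`, `-a` and `-P`. I must include that last flag, because it keeps the priors in the final classification. Only then do I fit the curve.

Support is thin at the older end, so I want manual labels on some held-out older scans. Otherwise, comparing curves tells me only how sensitive they are to the priors.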